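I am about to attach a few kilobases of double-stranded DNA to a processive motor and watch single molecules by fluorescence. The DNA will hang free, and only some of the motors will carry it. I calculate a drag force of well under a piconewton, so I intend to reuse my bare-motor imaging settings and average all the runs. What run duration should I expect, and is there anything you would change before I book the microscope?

Plan for about 1.5 times the bare duration, with imaging that can capture a doubling. Drag is only part of the question. Slowly diffusing DNA delays a detached motor's escape, so it probably rebinds unseen and successive runs merge.

Give the DNA its own color, since averaging everything would hide this. Fit motors with and without cargo using the same duration cutoff, then bootstrap the ratio of their means. The factor is a tentative one for kinesin-1, so check whether shorter DNA reduces it. Do not apply it to taut, anchored tethers, where detachments show as backward slips.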